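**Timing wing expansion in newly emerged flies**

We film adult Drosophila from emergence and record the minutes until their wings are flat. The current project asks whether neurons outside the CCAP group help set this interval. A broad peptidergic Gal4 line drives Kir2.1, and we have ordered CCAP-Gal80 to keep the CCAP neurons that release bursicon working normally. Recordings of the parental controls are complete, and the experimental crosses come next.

1. Obtain Burs-Gal80 and Pburs-Gal80 too, because a co-expressed gene's promoter may suppress Gal4 more completely. Against MIP-Gal4, both outperform CCAP-Gal80 in abdominal neuromeres 1–4. That ranking rests on larval staining and may differ here.
2. Combine each line with our driver and UAS-mCD8-GFP, since protection requires enough Gal80 for that driver in each cell.
3. Stain newly emerged adults for GFP and bursicon. Double-labelled cells could be partly silenced, causing delays we would wrongly attribute to other neurons.
4. Choose the line that clears GFP from the bursicon cells while leaving the intended targets labelled.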